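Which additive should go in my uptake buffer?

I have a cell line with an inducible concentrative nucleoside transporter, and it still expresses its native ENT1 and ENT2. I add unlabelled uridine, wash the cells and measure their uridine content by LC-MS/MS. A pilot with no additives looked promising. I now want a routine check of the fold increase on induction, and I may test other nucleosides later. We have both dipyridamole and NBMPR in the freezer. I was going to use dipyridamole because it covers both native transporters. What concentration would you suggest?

Best answer: For uridine, I would start with 50 nM NBMPR instead, which blocks ENT1 and tends to keep controls low. Dipyridamole can roughly double your induced signal while raising the uninduced signal about fourfold, so you may lose half your fold increase.

LC-MS/MS measures all the unchanged uridine left in the cells, including their own. Equilibrative transporters also let uridine out, so blocking both may trap it in controls. That explanation is untested, and the evidence comes from one cell system, so check your line:

1. Prepare buffers with no inhibitor, 50 nM NBMPR and 5 µM dipyridamole.
2. In each, give induced and uninduced cells 10 µM uridine for 10 minutes, alongside matching substrate-free blanks.
3. Divide the induced rate by the uninduced rate, and choose the condition with the widest reproducible ratio.

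A raised blank suggests retained endogenous uridine. Don't subtract blanks for the ratio, because that leaves a tiny, unstable denominator.

Repeat this for each new nucleoside. With gemcitabine, dipyridamole need not raise controls and can be the best choice.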